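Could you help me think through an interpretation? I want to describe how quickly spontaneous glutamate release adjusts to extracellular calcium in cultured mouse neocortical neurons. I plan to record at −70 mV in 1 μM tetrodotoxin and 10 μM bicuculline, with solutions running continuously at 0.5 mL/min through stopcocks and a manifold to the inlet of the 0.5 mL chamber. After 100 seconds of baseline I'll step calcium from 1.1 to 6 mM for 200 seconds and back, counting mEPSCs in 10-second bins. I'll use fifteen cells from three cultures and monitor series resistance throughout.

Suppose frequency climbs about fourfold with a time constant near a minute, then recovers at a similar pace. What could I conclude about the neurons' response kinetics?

I'll start with how quickly calcium reaches the neuron. A 0.5 mL chamber fed at 0.5 mL/min has an exchange time constant of one minute if well mixed. After any tubing delay, calcium would reach roughly 4.2 mM at 60 seconds and 5.8 mM at 200 seconds, and washout would be equally slow. Imperfect mixing could make local exchange faster or slower, depending on where the cell sits.

That is the same timescale as the supposed response. A neuron following calcium instantly would give approximately this rise and recovery. To neglect delivery, I would need exchange within several seconds, roughly ten times faster than this arrangement predicts. Ten-second bins can resolve a minute-long change, but all fifteen cells share the same plumbing, so their agreement wouldn't help.

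I would conclude that raising calcium reversibly increases mEPSC frequency about fourfold, with a time course probably dominated by bath exchange. The neurons adjust within roughly a minute and possibly far faster, so I couldn't report that time constant as theirs. To measure it, I would use a local fast-perfusion outlet and verify subsecond exchange at the cell's position from an open pipette's junction current during a switch to diluted saline. I would then pool repeated calcium steps in bins of about a second, attributing to the neuron only the lag beyond the measured exchange.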